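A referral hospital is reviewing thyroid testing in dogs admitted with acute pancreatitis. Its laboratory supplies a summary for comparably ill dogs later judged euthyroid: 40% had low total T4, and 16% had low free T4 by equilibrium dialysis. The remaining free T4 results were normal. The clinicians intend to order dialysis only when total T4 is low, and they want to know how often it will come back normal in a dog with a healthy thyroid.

The usual calculation subtracts 16% from 100% and predicts 84%. Its flaw is that the denominator includes dogs the clinicians will never send for dialysis. The right denominator follows from how the results arise.

Start with N sick euthyroid dogs. Illness lowers total T4 below its reference limit in a fraction t, so tN dogs qualify for the second test.

Illness also lowers free T4 below its limit in a fraction f. Dogs with normal total T4 almost always have normal free T4, so assume that all fN low results belong to the qualifying dogs.

Provided high results are rare, tN − fN qualifying dogs have normal free T4. Dividing by the size of the subgroup gives:

p = (tN − fN)/tN = 1 − f/t

Here p = 1 − 0.16/0.40 = 0.60. About four in ten euthyroid dogs sent for dialysis would therefore have two low results. Such a pair cannot establish hypothyroidism, and those dogs need retesting after recovery, two to four weeks after discharge.

Nothing in this derivation makes f a constant. It tends to rise with illness severity and can change greatly with measurement conditions. Findings are limited and differ between laboratories for reasons still unknown, so without local information p could lie anywhere from about two-fifths to nearly one.

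To check the 60% estimate, ask the laboratory for a direct count among sick euthyroid dogs with low total T4, and let that count replace the approximation. Confirm that the kit and reference interval are unchanged. Then pilot some pancreatitis cases, using one admission sample per dog, one laboratory and one thaw, and attach an exact binomial interval to the proportion.

Finally, multiply the lower reference limit by the assay's coefficient of variation near that limit. Mark smaller shortfalls as borderline, since imprecision alone could explain them.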